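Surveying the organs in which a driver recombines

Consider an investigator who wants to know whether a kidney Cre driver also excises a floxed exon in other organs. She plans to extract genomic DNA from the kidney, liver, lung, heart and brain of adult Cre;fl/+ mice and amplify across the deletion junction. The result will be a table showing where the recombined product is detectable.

The controls for a floxed allele depend on the claim being made. When a defect is to be assigned to one tissue, Cre-negative homozygotes must be examined for protein and phenotype, because an allele can be impaired before recombination. A floxed version of mouse Lhx5, for example, yields null-like brain defects on its own.

This survey records only whether DNA has been excised. The junction forms regardless of how well the intact allele makes protein, so standard PCR controls suffice.

Dissect each organ with clean instruments to avoid carrying over kidney DNA. Amplify equal amounts of template with the junction primers, and amplify an unrelated locus to show that each extract supports PCR. Include known deleted DNA, a water blank and tissue from a Cre-negative fl/+ littermate. Assay the intact floxed allele as well, since its absence from every organ points to an inherited or very early deletion. Repeat in several mice, and score bands as present or absent, because endpoint intensity is only a rough guide to quantity.

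The investigator should proceed with her heterozygotes and compile the table as planned.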